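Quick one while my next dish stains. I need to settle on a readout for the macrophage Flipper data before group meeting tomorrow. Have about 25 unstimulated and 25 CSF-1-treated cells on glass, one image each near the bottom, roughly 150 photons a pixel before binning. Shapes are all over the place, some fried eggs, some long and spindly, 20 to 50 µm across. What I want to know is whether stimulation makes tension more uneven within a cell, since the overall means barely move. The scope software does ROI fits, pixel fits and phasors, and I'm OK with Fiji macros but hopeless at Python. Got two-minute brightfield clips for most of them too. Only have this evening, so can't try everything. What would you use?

I'd use the within-cell standard deviation of lifetime, excluding the rim and corrected for photon noise, giving one number per cell. It needs no front or centre, so it copes with your mixed shapes. On glass, the outer 1 to 2 µm tends to read high even without protrusion, probably because it includes unadhered membrane, so leaving it in lets shape changes pass for uneven tension.

Run pixel fits with identical settings and 5 by 5 binning, which gives roughly 3,750 photons per decay. Use two components and export the intensity-weighted mean lifetime, which is steadier than the long component, along with the counts. In Fiji, have a macro mask each cell, shrink the outline by 2 µm (Enlarge with a negative value), exclude bright vesicles, and record lifetime SD, area and mean counts. Check that the result holds at 3 µm, and report how many cells per group are too thin to measure.

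Dimmer cells look more uneven from noise alone. If your images contain separate frames, fit two halves of the frames separately and subtract the maps. Half the SD of that difference estimates the noise in the full image, so subtract its square from the cell's variance and take the square root. If splitting is too slow tonight, plot raw SD against counts and check that any group difference holds at matched brightness.

Show a dot per cell, marked by dish, plus a typical map from each group on the same colour scale. Check SD against area too, since CSF-1 changes spreading. Call it lifetime heterogeneity, as lipid composition also contributes, and save the clips for asking later whether high values extend further inward from protruding edges than from retracting ones.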